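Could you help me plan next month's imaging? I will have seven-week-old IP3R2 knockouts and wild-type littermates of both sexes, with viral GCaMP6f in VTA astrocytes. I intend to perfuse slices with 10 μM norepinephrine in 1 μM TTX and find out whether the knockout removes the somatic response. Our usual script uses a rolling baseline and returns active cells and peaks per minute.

Establish a wild-type response first, then compare the genotypes by response size and shape using a fixed baseline. Some labs get strong wild-type VTA responses and others get none that are obvious. Should yours be flat, bring in hippocampal slices as a positive control, since flat VTA knockouts would then tell you nothing.

Your script needs changing because most knockout somata can still respond, with a steady elevation about a third the height of wild-type oscillations. A rolling baseline can subtract that elevation and make the cells seem silent. Once that is fixed, counting active cells can make them seem almost normal.

Pick somata at 820 nm, where brightness is independent of calcium. Record three two-minute baselines at 920 nm, followed by three minutes of drug. Calculate (F − F0)/F0 using pre-drug F0. Start a one-minute window when the field exceeds its baseline mean by two standard deviations, and accept somata exceeding theirs by four.

Drop peaks per minute, because knockout peaks do not separate reliably. Report responders' maximum amplitude, area and shape.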